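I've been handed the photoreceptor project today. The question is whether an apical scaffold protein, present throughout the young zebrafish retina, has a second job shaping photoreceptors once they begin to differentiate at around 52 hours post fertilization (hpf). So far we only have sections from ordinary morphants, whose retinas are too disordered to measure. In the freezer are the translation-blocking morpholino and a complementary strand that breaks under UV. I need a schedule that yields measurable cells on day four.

Most people would first try the lamp at about 50 hpf, to leave early development alone for as long as possible. But what would the cells contain two hours later? The morpholino needs time to come free and find its RNA, and it does nothing to scaffold already made. I would probably be measuring cells that differentiated with plenty of protein. Even 42 hpf could well be too late.

So I'll count backward. Uncaging time is onset minus lead, and my starting lead is 22 hours, which puts the exposure at **30 hpf**. That is inside the period I want to protect, but the remaining protein will probably carry layering along for a while.

First I'll anneal the two strands at about 1:1 and inject. To calibrate the lamp, I'll expose embryos at 5 hpf and look for the ordinary morphant phenotype, allowing up to about 20 minutes of light.

Next I'll try 24, 30, 36 and 42 hpf and take the latest time with a strong effect and orderly layers. The 22 hours rests on little evidence, and slow decay is only the likely explanation. If our scaffold turns over quickly, I may need far less. I won't accept any negative result without staining for the protein at 52 hpf.

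Some injected siblings will stay unirradiated right up to fixation, to reveal leakage.

Before measuring shape, I'll check differentiation and count cells. I could lose half the rods or more, and nearly all photoreceptors if I also target a redundant paralog. The counts will go beside the apical fraction, which is the length from outer limiting membrane to inner segment tip over the length from outer plexiform layer to that tip.

If we later need to intervene close to onset, I'll have to find a way to inhibit the protein directly. A normal retina after late uncaging wouldn't tell me that its job was over.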